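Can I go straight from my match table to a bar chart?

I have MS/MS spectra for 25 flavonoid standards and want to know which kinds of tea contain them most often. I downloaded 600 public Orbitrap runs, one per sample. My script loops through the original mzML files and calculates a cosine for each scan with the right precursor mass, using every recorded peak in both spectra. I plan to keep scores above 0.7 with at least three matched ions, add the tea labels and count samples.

Filtering on the reported cosine and counting can greatly inflate totals when the score comes from a fast indexed search such as FASST. Those tools compare simplified spectra, which can hide peaks that contradict a match, so each hit needs rescoring against its raw spectrum.

Your script, however, already uses every peak from the original files. Rescoring would return the same numbers. Apply your cutoffs, add the labels and draw the chart as planned, showing the fraction of samples matched for each tea and describing the matches as putative.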